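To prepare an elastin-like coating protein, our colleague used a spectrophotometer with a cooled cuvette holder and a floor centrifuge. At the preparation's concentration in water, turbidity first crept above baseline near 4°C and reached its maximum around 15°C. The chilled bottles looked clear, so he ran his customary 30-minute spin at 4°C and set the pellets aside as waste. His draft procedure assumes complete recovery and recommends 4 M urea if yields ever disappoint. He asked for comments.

The foot of a turbidity curve marks partial aggregation, so most protein can remain dissolved while even clear-looking liquid holds aggregates. Longer spins lose more product, perhaps a third over half an hour versus a fifth over a few minutes. Those proportions are unverified for this protein and rotor. Time spins from 2 to 30 minutes, measure the pellet's share of total product by gel, correcting for volume and dilution, and adopt the briefest run that removes contaminants. Do this before trying 4 M urea, which can block the later heat-driven precipitation.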